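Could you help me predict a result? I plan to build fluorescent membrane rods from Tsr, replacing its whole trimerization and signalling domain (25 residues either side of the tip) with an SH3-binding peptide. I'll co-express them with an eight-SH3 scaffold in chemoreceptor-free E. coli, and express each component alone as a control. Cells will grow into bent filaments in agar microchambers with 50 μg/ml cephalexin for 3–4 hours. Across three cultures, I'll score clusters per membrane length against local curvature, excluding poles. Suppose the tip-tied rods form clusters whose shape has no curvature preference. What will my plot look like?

Let's sketch a bent filament and ask what could place clusters on one side if their shape doesn't. The outer wall is longer than the inner wall, so it collects more clusters by chance, but we divide by membrane length, which removes that effect.

Next we have cephalexin. It blocks septal wall synthesis while allowing FtsZ rings to assemble, so filaments retain potential division sites and gaps between nucleoids where clusters might gather. To tilt our plot, those sites would have to track the bends or favour one wall. They repeat along the cell and span its circumference, while the chamber imposes the bends, so we should mostly get scatter. The agar supplies mechanical confinement, but it cannot touch the cytoplasmic tips, and these rods have no evident link to the wall-building machinery that responds to bending.

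Then we have the fluorescent tag and scaffold, either of which could aggregate. Aggregates drifting into nucleoid-free spaces would need to make up a substantial share of our spots and prefer one side of a bend. Their strongest preference is for poles, which we exclude, and the single-component controls should expose tag-driven clumping, provided each component is visible.

So we should get an approximately flat plot, with similar clusters per unit membrane length on the inner curves, straight stretches and outer curves. Normalised to the overall mean, it will sit near one, with noisier points at the sparsely sampled extremes. Rods expressed alone should give mostly diffuse membrane fluorescence.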